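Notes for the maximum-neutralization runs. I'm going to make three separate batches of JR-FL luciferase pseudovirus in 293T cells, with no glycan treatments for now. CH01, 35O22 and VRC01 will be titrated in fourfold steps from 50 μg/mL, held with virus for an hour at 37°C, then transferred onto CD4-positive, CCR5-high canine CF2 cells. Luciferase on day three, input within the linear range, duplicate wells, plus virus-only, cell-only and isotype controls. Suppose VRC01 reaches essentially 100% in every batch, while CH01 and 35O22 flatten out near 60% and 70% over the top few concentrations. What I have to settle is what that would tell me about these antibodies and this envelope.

A virion leaves its producer cell with a few functional trimers, all encoded by the same sequence but differing in glycan occupancy and processing. Those differences persist through the assay. CH01 depends on glycans at the V1V2 apex and 35O22 on glycans at the gp120–gp41 interface, so some virions may offer either antibody a poor target. VRC01 is much less dependent on particular glycoforms.

During the hour at 37°C, the virion might simply have too little time to acquire antibody. However, 50 μg/mL is roughly 330 nM IgG, and the next two steps are about 80 and 20 nM. If binding were limited by time or concentration, that sixteenfold range should produce a continuing rise. A flat curve argues against both. Some virions also decay during the wait, but JR-FL is comparatively stable and the virus-only wells undergo the same incubation.

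After transfer, the virion meets abundant CCR5, which could help a partly occupied particle enter. This may influence the plateau's height, as could incomplete inactivation of bound trimers. It is unlikely to represent an assay-wide floor, since VRC01 abolishes infection of the same cells. The virus enters only once, so the three-day wait allows reporter expression without selecting escape mutants, and the linear input means that residual light reasonably tracks residual infection.

The result would show reproducible, antibody-specific incomplete neutralization: about 40% of this JR-FL infectivity resists CH01 and about 30% resists 35O22 at apparently saturating concentrations, while essentially all is sensitive to VRC01. Envelope heterogeneity, most plausibly in glycosylation, is the likeliest explanation, although these runs alone do not prove its cause or show that the two resistant fractions overlap. Report the plateaus alongside the curve midpoints, as values for 293T-derived virus on these cells.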